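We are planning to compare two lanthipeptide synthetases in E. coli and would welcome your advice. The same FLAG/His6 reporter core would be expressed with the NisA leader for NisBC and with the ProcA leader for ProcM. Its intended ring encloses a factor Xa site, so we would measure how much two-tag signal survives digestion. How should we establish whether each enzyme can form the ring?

A quick comparison would wrongly suggest that ProcM cannot make your ring. With FLAG present, this reporter is largely resistant after NisBC modification but gives no resistant product with ProcM, despite the proper leader. Substituting HA restores detectable cyclization, though not necessarily complete conversion. Keep FLAG/His6 for NisBC and build HA/His6 for ProcM. Express each with and without its enzyme, confirm good undigested signals, and calculate 100 × digested / mock-digested signal. Credit each enzyme with ring formation when its value exceeds its own enzyme-free control.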